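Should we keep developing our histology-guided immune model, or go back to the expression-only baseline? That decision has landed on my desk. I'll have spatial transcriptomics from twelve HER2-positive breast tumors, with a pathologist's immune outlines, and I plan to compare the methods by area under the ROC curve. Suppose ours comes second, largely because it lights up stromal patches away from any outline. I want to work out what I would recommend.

I couldn't call those patches mistakes yet. Outlines on breast cancer sections can skip whole infiltrates, and the method that detects them collects false positives for being right.

I'd leave the outlined spots positive and pull the unmarked spots where our prediction tops the upper quartile by more than 1.5 interquartile ranges. Those go into a shuffled set with an equal number of random other spots from the same slide and some outlined ones. A second pathologist, blind to group, predictions and outlines, rates a 100 × 100 micron H&E crop of each from 1 (low infiltration) to 3 (high). I'd test candidates against random spots with a one-sided Wilcoxon rank-sum test, and use the outlined spots to see how accepted infiltrates score.

Confirmed omissions wouldn't make our model the winner, since it could also be worse elsewhere on the slide. The first thing to try is rescoring both methods with the confirmed regions excluded. Any gap left over is not explained by those omissions.

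I'll request the regrading first, and make my recommendation after rescoring both methods on the same remaining spots.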